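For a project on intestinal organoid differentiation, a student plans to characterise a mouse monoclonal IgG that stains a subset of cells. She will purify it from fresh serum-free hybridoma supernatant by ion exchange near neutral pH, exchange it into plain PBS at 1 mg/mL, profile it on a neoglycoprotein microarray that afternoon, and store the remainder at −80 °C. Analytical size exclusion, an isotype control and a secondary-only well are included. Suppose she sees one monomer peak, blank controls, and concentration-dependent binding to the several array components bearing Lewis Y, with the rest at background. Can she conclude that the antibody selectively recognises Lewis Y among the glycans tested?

What I need to establish is whether the positive spots differ from the negative ones in some way, other than Lewis Y, that could explain the binding.

The carrier protein and linker are the first candidates, since neoglycoproteins present more than a glycan. But such arrays use common carriers and coupling chemistries across many components, so an antibody against those should light up spots bearing unrelated sugars too. Here the rest are at background. An unusually dense or badly printed conjugate could give an isolated positive, but it is a poor explanation for concentration-dependent binding to several components that share the same determinant.

Next I consider whether preparation could have changed the antibody relative to its control. Acid elution or freezing can produce sticky or aggregated IgG that an untouched isotype control would not mimic. Her antibody is purified near neutral pH, tested fresh that afternoon, and runs as a single monomer peak, so that explanation has little support. Freezing the remainder cannot affect this measurement. Serum-free supernatant removes the concern about bovine immunoglobulin, and plain PBS contains no stabilising sugar or carrier protein to compete for binding. The blank isotype and secondary-only wells also argue against generic IgG binding or recognition of the spots by the detection reagent.

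Could the antibody bind a related structure missing from the array, or a different ligand in the organoids? It could, but her claim is confined to the glycans tested and does not assign the tissue staining. Likewise, multivalent presentation can strengthen weak interactions, which would matter for an affinity estimate, but she is only reporting which glycans bind.

I see little risk that this pattern is an artefact. She can go ahead as planned and, given those results, conclude that the antibody selectively recognises Lewis Y among the glycans tested.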